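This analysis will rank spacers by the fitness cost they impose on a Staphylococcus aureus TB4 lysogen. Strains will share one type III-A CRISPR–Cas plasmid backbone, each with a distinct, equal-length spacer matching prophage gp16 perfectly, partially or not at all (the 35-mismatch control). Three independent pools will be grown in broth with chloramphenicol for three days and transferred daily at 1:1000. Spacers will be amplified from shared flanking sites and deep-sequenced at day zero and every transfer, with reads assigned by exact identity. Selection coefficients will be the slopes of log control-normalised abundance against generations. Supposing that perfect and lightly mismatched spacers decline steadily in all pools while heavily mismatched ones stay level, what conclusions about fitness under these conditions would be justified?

A cell in this pool wakes after dilution, doubles about ten times and waits in stationary phase until the next transfer. Its prophage is mostly repressed, but leaky transcription or spontaneous induction can expose gp16 RNA. A sufficiently matched spacer then activates nucleases that slow or kill the cell. Chloramphenicol keeps the plasmid under selection throughout, so the spacer remains a label for that lineage at harvest.

Reads could misrepresent the lineage if its spacer amplifies poorly or its plasmid copy number differs. However, shared primers, equal lengths and one backbone keep such biases small, and a constant bias changes only the intercept. Mimicking even a 5% cost per generation would require a bias that grew roughly fourfold over the 30 generations, specifically for well-matched spacers. DNA from dead cells is also diluted a thousandfold daily and cannot accumulate.

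A cell might instead escape by inactivating its cas genes or losing the target while keeping its spacer. Its descendants would flatten the decline, so steady slopes in all pools argue against substantial escape.

The justified conclusion is that perfect and lightly mismatched spacers reduce lysogen fitness relative to the control, while heavily mismatched spacers impose no detectable cost. The slopes can rank spacers wherever their differences exceed the uncertainty. They measure net fitness across the whole growth and transfer cycle, without distinguishing slower growth from death or excluding very small costs among the level spacers.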